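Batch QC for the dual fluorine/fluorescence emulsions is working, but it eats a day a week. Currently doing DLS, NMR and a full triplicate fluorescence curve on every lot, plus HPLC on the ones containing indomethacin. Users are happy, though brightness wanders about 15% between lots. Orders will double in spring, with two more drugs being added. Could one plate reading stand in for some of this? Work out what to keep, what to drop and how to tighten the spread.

Yes, one plate can replace the full curves, though it can't report size, fluorine content or drug loading. Read each lot in triplicate at one dilution in the linear range, in a black plate with blanks, a reference lot of the same formulation and a stable dye standard. Run both methods on five to ten lots before switching.

Keep DLS on every lot, since it quickly catches processing failures. Keep HPLC on every drug lot, batched into one run. Some drugs dim a dye sharing their droplets even without spectral overlap, so before spring, compare each drug formulation with a matched drug-free emulsion. If they differ beyond batch variation, try another dye or calibrate that product separately. If fluorine content has been steady, reduce NMR to every fifth lot and new formulations, unless users need a lot-specific value for quantitative MRI.

The spread most likely comes from dye dosing or from pipetting dense droplets that settle. First read five independent dilutions of one lot, repeating on another day. If those vary nearly as much, fix the assay by mixing just before sampling, using larger volumes and holding gain and temperature constant. Otherwise, make one large dye stock in oil, store it in dark aliquots and dispense by weight.

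Before cutting NMR, plot your existing brightness values against fluorine content. If they track together, droplet concentration is varying, so make lots up to a fixed final weight. Mark the indomethacin lots to see whether they run dimmer. For spring, making larger lots will save the most time, because doubled orders then needn't mean more QC.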